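A microbiologist would assume that a well-fed fungus is the best one for showing whether a distant bacterium induces its pigment. I read that dense growth barely colours while sparse growth colours clearly, possibly because the inducer is divided among fewer cells. A pale plate can thus falsely suggest that contact is required.

I also read about estimating immune cell numbers from tumour gene expression. A few extreme genes can push the signal shared by two similar cell types toward one, so the other reads low. That is arithmetic rather than chemistry, but in both cases a reading shrinks because something limited has been allotted elsewhere.

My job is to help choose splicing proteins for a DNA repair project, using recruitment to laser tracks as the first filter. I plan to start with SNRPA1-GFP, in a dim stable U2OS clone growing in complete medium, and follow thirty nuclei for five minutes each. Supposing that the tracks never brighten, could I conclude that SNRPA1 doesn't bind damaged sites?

I could not. The tagged protein corresponds to the inducer, and the many transcripts being spliced to the crowd of fungal cells. They probably take up so much that the track gets very little. A nearly flat trace is what I should expect from this clone, and I would be discarding a protein that can be recruited.

A stripe needs free protein as well as binding sites, and unlike the tumour estimates, this can't be addressed by refitting. I must lower demand or raise supply. I'll compare vehicle with about an hour of 50 μM DRB to inhibit transcription and, separately, 100 nM spliceostatin A to inhibit splicing. I'll add transient expression at two to four times the clone's level, and image immediately after damage. If all three reveal stripes, I'll list SNRPA1 as recruitable, leaving open whether the endogenous protein normally accumulates.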